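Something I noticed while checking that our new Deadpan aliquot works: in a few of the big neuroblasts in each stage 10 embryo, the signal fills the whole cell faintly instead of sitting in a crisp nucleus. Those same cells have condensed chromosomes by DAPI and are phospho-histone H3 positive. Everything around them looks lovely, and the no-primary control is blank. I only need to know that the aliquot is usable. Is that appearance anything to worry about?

No, that is normal, and your aliquot is usable. Those neuroblasts are in mitosis, as the condensed chromosomes and phospho-histone H3 show. Deadpan is a nuclear transcription factor, so when the nuclear envelope becomes permeable it spreads through the cell and looks fainter, then concentrates in the nucleus again after division. A few such cells per embryo are expected at stage 10.

Crisp nuclei in the neighbouring neuroblasts and a blank no-primary control are what you want to see, so carry on at the same dilution. If you count neuroblasts later, remember to include these dividing cells, which an intensity threshold can miss.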